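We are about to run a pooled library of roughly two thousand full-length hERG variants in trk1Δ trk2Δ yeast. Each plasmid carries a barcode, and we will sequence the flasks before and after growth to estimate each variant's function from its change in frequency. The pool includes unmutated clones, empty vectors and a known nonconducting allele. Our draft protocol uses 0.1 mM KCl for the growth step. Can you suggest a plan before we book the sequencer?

Barcode frequencies report function only when working channels make cells divide faster than dead ones. For hERG, that happens at about 5–10 mM KCl. At 0.1 mM, or even 1 mM, the whole pool should stall, because this channel lowers the potassium requirement only a little. Deeper sequencing cannot fix that.

Set the flask concentration just under the empty vector's growth threshold. To locate it, culture unmutated hERG and empty vector separately in your selection base at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Use thoroughly washed cells from 100 mM precultures, starting at OD 0.05, with induction, potassium-free buffer at pH 6.0 and room temperature. Over four to five days, measure the slopes of ln(blank-corrected OD) against time. Use the concentration giving the greatest reproducible hERG advantage while vector barely grows.

Grow the library there, with a parallel 100 mM flask to reveal toxic variants. Experience with hERG rescue varies among labs, so first confirm in a small mixture that unmutated clones overtake your nonconducting allele.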